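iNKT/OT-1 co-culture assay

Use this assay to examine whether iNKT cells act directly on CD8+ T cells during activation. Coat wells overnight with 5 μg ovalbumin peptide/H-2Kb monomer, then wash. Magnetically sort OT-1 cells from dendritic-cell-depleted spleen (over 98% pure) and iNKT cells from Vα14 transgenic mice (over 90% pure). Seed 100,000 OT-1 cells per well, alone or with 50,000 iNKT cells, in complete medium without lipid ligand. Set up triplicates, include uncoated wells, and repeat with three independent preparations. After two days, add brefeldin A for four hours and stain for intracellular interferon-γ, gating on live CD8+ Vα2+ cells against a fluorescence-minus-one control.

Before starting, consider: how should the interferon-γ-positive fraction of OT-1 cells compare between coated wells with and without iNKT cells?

Plate-bound peptide/H-2Kb gives OT-1 cells a T cell receptor signal with little costimulation, so their interferon-γ response should leave room for help. The iNKT cells do not recognise this complex, and the question is whether they can contribute without added lipid. They are intrinsically autoreactive to self lipids on CD1d, which mouse T cells express, and they are poised to release cytokines quickly. Activated OT-1 cells also supply interleukin-2 and adhesion ligands. Omitting lipid therefore does not make the iNKT cells inert, although their help should be weaker than with a strong agonist.

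One concern is that the iNKT preparation could contribute up to roughly 5,000 other cells per well, including antigen-presenting cells that provide costimulation or interleukin-12. To explain an increase, these would have to be potent accessory cells, whereas most are likely to be lymphocytes, and no free peptide or microbial stimulus is supplied. They are an unlikely main cause, though a more highly purified preparation would strengthen a claim of direct action.

Another concern is that interferon-γ from the added cells could be attributed to OT-1 cells. Intracellular staining assigns the cytokine to its producer, and mouse iNKT cells use Vα14 and are essentially CD8-negative. The few contaminating CD8+ Vα2+ cells would be greatly outnumbered by OT-1 cells, so the gate should hold.

The interferon-γ-positive fraction of OT-1 cells should most likely be higher in coated wells containing iNKT cells than in coated wells without them, while uncoated wells remain near background. The size of the increase cannot be predicted from the protocol. This result would support iNKT help during antigen-driven activation without added dendritic cells or lipid. Distinguishing contact from soluble factors would require a separating membrane, and CD1d blockade would test the recognition involved.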